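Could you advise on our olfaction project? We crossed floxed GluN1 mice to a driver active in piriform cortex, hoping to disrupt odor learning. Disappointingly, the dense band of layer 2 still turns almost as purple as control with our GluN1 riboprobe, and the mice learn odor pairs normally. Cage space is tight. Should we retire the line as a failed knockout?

Keep the line until you have scored individual layer 2 neurons for NMDA currents. Nonlinear staining and normal learning can conceal deletion in perhaps half the cells, although that rough figure is poorly established and yours may differ.

Patch cells from several mutants near −77 mV without magnesium, adding 15 µM glycine and GABA blockers. Apply 20 µM NBQX. Positive cells retain slow events that 50 µM D-AP5 abolishes, while negative cells have only fast events, which NBQX removes. Confirm that floxed controls are essentially all positive, then decide from the fraction of negative cells.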